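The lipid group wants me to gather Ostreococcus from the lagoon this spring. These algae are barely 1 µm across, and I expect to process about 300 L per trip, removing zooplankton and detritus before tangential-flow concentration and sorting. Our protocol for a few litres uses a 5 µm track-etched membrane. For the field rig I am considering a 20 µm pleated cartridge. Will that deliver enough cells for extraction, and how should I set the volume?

I shouldn't set the volume as though everything that small gets through. A 20 µm cartridge costs cultured Synechococcus a third to a half of its cells, probably through retention inside the fibre mat, and spun-bonded types are no way out. Ostreococcus is about the same size, so I could end up well short of material. For Synechococcus, 35 µm pleated polypropylene gives some 90% recovery, comparable to our membrane. That makes it my first choice.

Still, an alga in hundreds of litres of lagoon water may have surprises for me, as may whichever brand we buy. I'll rehearse with the full 300 L at field pumping speed, two or three times, and run the membrane route for comparison, changing discs as needed. Each time I'll count Ostreococcus by flow cytometry in the raw water and the final harvest, then convert both to total cells.

A clear deficit against the membrane would send me to a coarser grade and another round of counts, in the hope of closing the gap. If the two are level, I'll keep the 35 µm cartridge and set the litres per trip as cells required divided by the product of cells per litre and measured recovery.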